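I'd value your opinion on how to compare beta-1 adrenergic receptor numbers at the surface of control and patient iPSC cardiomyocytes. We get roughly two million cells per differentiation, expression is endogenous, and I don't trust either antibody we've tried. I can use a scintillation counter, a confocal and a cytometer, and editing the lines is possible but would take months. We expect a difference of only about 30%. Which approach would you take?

I'd use intact-cell binding with tritiated CGP-12177, which is hydrophilic and labels surface receptors. Define beta-1 sites as those blocked by 300 nM CGP-20712A, and nonspecific binding with 1 µM propranolol. Incubate at 4°C to prevent trafficking, allowing several hours to equilibrate.

Cells are limiting, so use one near-saturating concentration, around 2 to 3 nM, in triplicate. Pilot it first: 200,000 cells with 10,000 sites each give only about 300 dpm at 40 Ci/mmol.

For a 30% difference, budget at least six differentiations per line, ideally with several donors. Normalize to cell number and check troponin T purity by cytometry.

If counts are inadequate, iodocyanopindolol is more sensitive, but needs CGP-12177 competition to identify surface sites. Fluorescent ligands will probably be too dim, and I'd keep HiBiT knock-in as a last resort.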